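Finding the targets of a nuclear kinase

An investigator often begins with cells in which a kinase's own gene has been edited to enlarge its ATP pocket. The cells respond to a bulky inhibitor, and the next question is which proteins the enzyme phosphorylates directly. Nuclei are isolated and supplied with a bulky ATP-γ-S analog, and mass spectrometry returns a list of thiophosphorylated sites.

Taken at face value, that list may make the kinase look far more selective than it is. An enzyme that is readily inhibited can label so faintly that most targets, including familiar ones, go undetected. Unless specific labeling is already strong and known substrates appear, express more of the analog-sensitive kinase in the edited line. Verify the increase by immunoblot, confirm partner binding by immunoprecipitation, and repeat the labeling. The gain has not been widely tested, so compare both lines directly. Validate new targets at normal expression, because overexpression can create spurious ones.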